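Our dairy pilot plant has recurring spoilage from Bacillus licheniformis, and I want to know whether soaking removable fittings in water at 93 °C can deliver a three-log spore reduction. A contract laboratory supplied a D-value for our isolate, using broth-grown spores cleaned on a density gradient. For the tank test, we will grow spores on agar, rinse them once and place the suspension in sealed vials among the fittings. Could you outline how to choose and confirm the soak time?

Base the soak on a new survival curve for your once-rinsed suspension. Bacillus spores that have had little cleaning tend to outlive purified spores in wet heat, and agar growth widens the difference. The contractor's figure could therefore leave you well short of three logs. Showing equal core water, calcium dipicolinate or germination would not make it transferable.

This behaviour is known from only a few strains of other Bacillus species, and its cause is unproven. The following plan checks it in your isolate.

1. Fix the challenge recipe in writing, including the agar, the rinse, and any sonication or preheating. Do not assume that breaking up clumps makes it equivalent to purified material.

2. Inspect it microscopically for debris, aggregates, vegetative cells and germinated spores. Centrifuge a sample at an OD600 of 50 and estimate protein in the supernatant at 280 nm. Expect around 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These figures track cleanliness only.

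3. Grow at least two separate harvests and gradient-purify half of each. Give both halves the same spore concentration, refrigeration and preheating.

4. Heat them in the soak water at 93 °C and plate samples over time. Plot log10(N/N0), the log of survivors divided by the initial count, and locate −3. Calculate 3 × D, with D = −1/slope, only when the whole range is linear.

5. Take the time for the most resistant relevant preparation. Add the lag of a fully loaded tank and an allowance for differences between batches.

6. Place vials of that preparation at the tank's coldest spot, with enough spores to measure a thousandfold drop, and confirm the reduction. The result applies to suspended spores, so deposits on fittings need their own test.

Obtain a fresh curve whenever the spore cleanup changes.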